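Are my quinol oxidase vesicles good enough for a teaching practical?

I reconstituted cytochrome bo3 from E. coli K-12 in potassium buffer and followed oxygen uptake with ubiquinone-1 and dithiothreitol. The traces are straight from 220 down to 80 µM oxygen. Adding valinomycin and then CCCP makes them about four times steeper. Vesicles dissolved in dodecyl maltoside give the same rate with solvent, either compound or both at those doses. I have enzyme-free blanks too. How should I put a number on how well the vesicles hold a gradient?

Most people would divide the rate after both additions by the rate before them, and for your samples that is correct. The result is called the respiratory control ratio.

The calculation misleads when an ionophore also inhibits the enzyme. This can happen with valinomycin and quinol-dependent NO reductase, where the inhibition hides the stimulation and a non-inhibitory protonophore has to be used alone. Your dissolved vesicles answer that concern. They cannot hold a gradient, so a direct effect would appear as a change in rate, and you see none. Keep both compounds and proceed as follows.

1. Fit a line to the steady stretch before valinomycin goes in. This gives the coupled rate.

2. Fit another after CCCP has mixed, leaving out the injection disturbance. This gives the uncoupled rate. Stay within the oxygen range you quoted. With a substrate that inhibits at high concentration, such as NO, you would need separate traces read at the same low concentration. Your straight traces show that the rate does not depend on oxygen over this range, so successive stretches are comparable.

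3. Subtract the corresponding enzyme-free slope from each, because the donor mixture can consume some oxygen by itself.

4. Calculate the ratio as (uncoupled rate − blank) / (coupled rate − blank).

5. Repeat on a few fresh aliquots, and report the mean and spread along with the ionophore doses and temperature.

A value around 4 means that the oxidase builds a substantial opposing gradient and that the membranes are tight enough to sustain it. That is plenty for a class to see. Tell the students that the ratio does not by itself prove proton pumping or count the protons moved. Your protocol can go into the handout as it stands.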